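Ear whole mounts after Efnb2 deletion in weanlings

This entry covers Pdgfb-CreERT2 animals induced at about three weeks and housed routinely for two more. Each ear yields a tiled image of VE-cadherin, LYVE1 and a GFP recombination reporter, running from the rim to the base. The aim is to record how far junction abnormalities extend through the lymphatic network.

Score capillaries even when they lack GFP.

1. Trace them to their collectors, because severe collector damage alone can disorganize their buttons by harvest. Scoring only GFP-positive vessels would miss this.
2. Compare button length, spacing and orientation with capillaries from tamoxifen-treated Cre-negative littermates, because mutant ears offer no dependable normal reference.
3. Report the affected fraction per mouse, because existing evidence is limited to images.
4. Record capillary defects as possibly secondary, here and in pan-lymphatic knockouts, because their location does not prove that the gene acts there.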